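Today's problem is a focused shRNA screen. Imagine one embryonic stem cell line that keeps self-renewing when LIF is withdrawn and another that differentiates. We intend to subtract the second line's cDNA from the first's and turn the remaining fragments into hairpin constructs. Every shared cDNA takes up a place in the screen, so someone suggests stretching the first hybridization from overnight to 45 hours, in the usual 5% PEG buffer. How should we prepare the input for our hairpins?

Every fragment that amplifies well in this procedure is a hybrid with one adapter from each of the two tester tubes. Such hybrids form only after we pool the tubes, so our hairpins all depend on the second hybridization.

Now, the suggestion sounds like a sensible sacrifice of quantity for quality. Yet for embryonic stem cell cDNA kept in 5% PEG, about 18 hours is as long as the first step can go. Beyond that, no library amplifies, and we have no screen. The likely culprit is that hardly any single strands are left to pair.

Here is what you do. Give each tester portion 35-fold driver and its 45 hours at 5%. Then pool, with no new denaturation, and take PEG to 15%. For a 20 µl pool, that means 5 µl of 55% stock. Allow 24 hours and amplify. You get your library, with better than tenfold improvement in enrichment for a transcript the driver line doesn't express. A little shared cDNA will still come through. Accept the longer incubation together with the extra PEG, and build the hairpins from that product.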